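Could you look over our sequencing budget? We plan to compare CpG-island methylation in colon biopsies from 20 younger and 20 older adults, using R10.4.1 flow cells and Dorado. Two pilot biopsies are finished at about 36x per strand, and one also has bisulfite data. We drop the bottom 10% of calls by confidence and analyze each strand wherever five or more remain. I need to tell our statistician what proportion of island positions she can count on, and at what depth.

The standard calculation thins a Poisson or negative binomial coverage distribution by 10% and predicts that under 1% more sites will be lost. Its flaw is the assumption that all calls are equally likely to fail. Failures cluster at particular positions, probably because the caller finds them ambiguous in nearly every read, and islands are hit especially hard.

Tell her provisionally to expect about one island position in ten to go missing, on top of ordinary coverage gaps. The evidence for that allowance is narrow and specific to one caller version, so replace it using your pilots.

First, apply a single genome-wide cutoff and tabulate, for each position and strand, the calls before filtering (N) and after it (V).

Second, and most importantly, count positions with N ≥ 5 but V < 5 and divide by all positions in the same context. Do this for islands, for bins of GC content, and for promoters above and below an observed-to-expected CpG ratio of 0.6. Give positions with N < 5 their own column.

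Third, send her the observed island values of V for the power calculation. A filtered mean in the low thirties would hide the positions with almost nothing left.

Fourth, mark retained positions where (N − V)/N exceeds the genome-wide discard fraction. Chance alone will mark many, but they can be less reliable as a set, so plan to repeat the age comparison without them.

Fifth, look up lost, marked and unmarked positions separately in the bisulfite data. Unmethylated positions appear to be lost more often, which could make your islands look more methylated than they are.

Finally, if important islands are affected, test a more lenient cutoff or another caller against the bisulfite values. Removing the filter altogether would also need validation. Do this before ordering extra flow cells, because added depth may recover little.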